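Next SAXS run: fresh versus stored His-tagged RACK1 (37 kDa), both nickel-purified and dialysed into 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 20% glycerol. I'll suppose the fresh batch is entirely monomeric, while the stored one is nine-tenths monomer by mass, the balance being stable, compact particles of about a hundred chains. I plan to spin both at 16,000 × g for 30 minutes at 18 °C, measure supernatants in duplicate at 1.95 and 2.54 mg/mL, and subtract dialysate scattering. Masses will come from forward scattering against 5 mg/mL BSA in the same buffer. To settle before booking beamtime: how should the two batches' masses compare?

I'm borrowing a method built for monodisperse proteins, where forward scattering divided by concentration gives the mass of one species. The fresh batch qualifies, and BSA in the same buffer largely cancels glycerol's effect on contrast. For a mixture, however, I get the weight-average mass. For the stored batch that is 0.9 × 37 + 0.1 × 3,700, or about 400 kDa, unless the spin removes the particles.

Would it? A clearing spin relies on aggregates being very large. A compact 3.7 MDa particle is only about 20 nm across and sediments at roughly 60 to 70 S in water, or about half that in 20% glycerol. At 16,000 × g for 30 minutes, I estimate it travels about a millimetre, so most stays in the supernatant. To get within 10% of the monomer mass, I would have to remove about 99%.

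Could the particles scatter only behind the beamstop? Their radius of gyration should be roughly 80 to 90 Å, which ordinary SAXS detects. A fit starting at higher angles would give a lower, range-dependent mass. Being stable, they will also contribute equally per milligram at both concentrations, so agreement there won't reassure me.

I therefore expect about 37 kDa for the fresh batch and roughly 350 to 400 kDa for the stored one, about tenfold higher despite being 90% monomer. To compare the monomers, I should book SEC-SAXS, or gel-filter or ultracentrifuge just beforehand, confirm clearance by dynamic light scattering and remeasure the concentration.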